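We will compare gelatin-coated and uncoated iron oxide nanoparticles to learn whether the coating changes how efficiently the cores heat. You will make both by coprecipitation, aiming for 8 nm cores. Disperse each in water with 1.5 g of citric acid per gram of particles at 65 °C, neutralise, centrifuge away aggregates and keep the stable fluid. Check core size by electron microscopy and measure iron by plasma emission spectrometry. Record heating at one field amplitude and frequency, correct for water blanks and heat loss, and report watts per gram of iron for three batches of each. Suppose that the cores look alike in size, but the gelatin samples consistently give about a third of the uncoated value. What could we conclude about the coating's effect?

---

Heating depends steeply on core size near 8 nm, but similar sizes across three batches make a gross mismatch an unlikely explanation. Gelatin could also hinder particle rotation. Cores this small, however, relax mainly by internal reversal of their magnetic moments, so restricted rotation should not remove two thirds of the heat.

The dispersion step matters more, because warm citric acid dissolves iron oxide as well as stabilising it. Each gram of magnetite contains about 13 mmol of iron, and 1.5 g of citric acid is about 7.8 mmol. At one citrate per iron, that could bind over half the metal, although actual dissolution depends on time and acidity. Iron citrate complexes can stay soluble after neutralisation and will remain in the fluid when aggregates are spun out. They produce essentially no magnetic heat, yet plasma emission counts their iron along with that in the cores. Microscopy sizes only the surviving particles, and water blanks do not correct the iron total.

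This error need not be equal between groups. A gram of coated material contains less oxide and so receives more acid per unit of iron. Gelatin may also change both the etching rate and the share of particles lost on centrifugation. If most cores sediment, even slight dissolution, too little to alter diameters visibly, can dominate the retained iron. Identical cores would give the observed threefold gap if particles held 90 percent of the iron in one fluid and 30 percent in the other. Repeating the recipe would reproduce that bias.

The result shows only that the gelatin preparation heats less per gram of total iron. Dissolved iron is a credible risk of unknown size, so an effect on core efficiency cannot yet be claimed. Each fluid should be ultrafiltered through a membrane that retains the cores, its filtrate assayed for iron, and heating recalculated per gram of particulate iron. A gap that persists would support a real difference between the particles.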